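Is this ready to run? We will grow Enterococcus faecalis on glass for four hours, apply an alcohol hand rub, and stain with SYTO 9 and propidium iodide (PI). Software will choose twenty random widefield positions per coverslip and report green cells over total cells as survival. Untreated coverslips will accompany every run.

One step needs attention: cells are called unharmed because they lack a label whose target the treatment might remove. That arrangement tends to hide the strongest effects. Heavily stimulated T cells, for example, lose the marker CD161 from their surface, probably by taking it in, and are wrongly scored negative.

PI's target is nucleic acid, so any cells that the rub empties would inflate your survival figure. In ethanol-treated Staphylococcus aureus, seemingly empty cells can hold SYTO 9 around their boundary despite PI, and look live in widefield. Results differ among labs, and I can only suspect it in Enterococcus, but untreated controls won't expose it.

First run treated, untreated and killed samples by structured illumination. Divide cells with green, PI-free interiors by the total, counting hollow rings as damaged. Rename the software's output "maximum survival among imaged cells", provided extracellular red staining is slight, and support it with colony counts.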